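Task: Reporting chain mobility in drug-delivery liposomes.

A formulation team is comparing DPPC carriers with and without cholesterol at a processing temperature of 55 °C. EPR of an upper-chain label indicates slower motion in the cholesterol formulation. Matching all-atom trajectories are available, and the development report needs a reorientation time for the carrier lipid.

Likely trap: The label may slow twofold while the lipid becomes more ordered at almost the same correlation time. A cone calculation holding diffusion constant errs the other way, predicting acceleration.

Remedy: In each formulation, follow the unit vector perpendicular to both C–H bonds at the matching carbon of unlabelled DPPC. Fit its P2 autocorrelation to S² + A exp(−t/τ1) + B exp(−t/τ2), with A + B = 1 − S². Report order S separately from time (Aτ1 + Bτ2)/(A + B). Not every lab finds this behaviour, so verify your carriers by NMR relaxation.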